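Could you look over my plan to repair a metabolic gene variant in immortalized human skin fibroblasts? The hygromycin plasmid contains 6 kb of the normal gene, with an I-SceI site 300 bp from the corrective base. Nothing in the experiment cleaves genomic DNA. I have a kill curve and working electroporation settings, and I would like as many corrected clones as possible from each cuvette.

Most people would first linearize the plasmid in a tube, since free ends encourage integration. Yet that can mean roughly threefold fewer resistant colonies per surviving cell, and perhaps no targeted ones, possibly because linear DNA gets degraded. Instead, deliver intact plasmid with a few micrograms of messenger RNA encoding nuclear-localized I-SceI. Before that, shift the site to about 1 kb from your corrective base, within the homology, or expect most targeted clones to lack the correction. Support comes from just one fibrosarcoma line, so pilot both routes in your fibroblasts.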